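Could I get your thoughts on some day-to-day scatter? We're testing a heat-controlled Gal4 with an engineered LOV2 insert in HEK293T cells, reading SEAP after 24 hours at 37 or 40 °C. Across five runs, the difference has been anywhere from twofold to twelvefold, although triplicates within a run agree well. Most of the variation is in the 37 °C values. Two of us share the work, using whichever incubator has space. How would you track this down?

My best bet is that your 37 °C plates are seeing different temperatures in different incubators. If 37 °C lies on the steep part of the switch's response and 40 °C is near the plateau, half a degree could move the first value considerably while barely touching the second. Triplicates share that temperature, so they would still agree.

Start by matching the five runs to incubator and operator, as far as your records allow. Then log each incubator overnight with the same calibrated probe in a dish of water at the plate's position, since the displays can be off. The quickest decisive experiment is to transfect one batch of cells, split it into identical plates, and put one in each 37 °C incubator and one at 40 °C. Include Gal4 without the insert and reporter-only wells on every plate. If only the fusion varies between incubators, tracking their measured temperatures, you have your answer. Reserve one incubator and shelf per temperature from then on.

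If the incubators agree, look at handling next. Both of you should run the same cells and DNA side by side, comparing the delay between transfection and temperature shift and the time plates spend on the bench. Use prewarmed medium and leave plates unstacked so that they equilibrate quickly. Change the medium at the shift, too, because SEAP is stable and anything secreted beforehand counts towards your result.

If plain Gal4 also varies between runs, suspect transfection or the assay. Standardise seeding density, passage range and DNA preps, and normalise to a cotransfected constitutive reporter, checking that heat doesn't affect it much. Read SEAP as a slope within the linear range, with a frozen aliquot of positive supernatant in every assay.

Should the scatter persist, run a curve from 34 to 41 °C. If 37 °C is partway through the transition, use 35 °C as your lower setting, or try a more stable LOV2 variant if 37 °C is essential.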